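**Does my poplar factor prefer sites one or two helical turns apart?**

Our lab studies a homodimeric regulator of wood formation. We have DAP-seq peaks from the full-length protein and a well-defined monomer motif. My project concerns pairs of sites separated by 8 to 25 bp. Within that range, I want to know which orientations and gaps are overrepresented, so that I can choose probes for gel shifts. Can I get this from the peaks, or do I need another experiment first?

**Accepted answer**

The usual first move is to search for two copies of the monomer motif and tabulate their separation. That is the right tool here, and your peaks are enough.

The search becomes unreliable when half-sites touch, overlap or lie about a base apart. In such crowded complexes, one subunit may read something quite unlike the monomer motif, so a common site can go uncounted until a motif for the whole site is learned. Your smallest gap is 8 bp. Halves that far apart are the case that pair counting handles well.

Begin by trimming all peaks to one length around their summits. Mark every monomer match on either strand, using a single threshold throughout. For each pair with 8 to 25 intervening bases, note the gap and whether the copies point the same way, toward each other or away from each other. Three orientations and 18 gaps give you 54 counts.

Next, work out what chance would produce. Scatter each peak's matches randomly within that peak, keeping their number unchanged, and recount. Repeat this many times and take the average. Enrichment for each arrangement is its observed count divided by that average. Holding monomer abundance constant matters, because peaks with many single sites contain many accidental pairs.

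Plot enrichment against gap for each orientation, allowing for multiple comparisons when judging significance. To interpret helical phase, convert gaps to center-to-center distances by adding the motif length. Keep an enriched arrangement even if it barely improves peak prediction, since a monomer scan already finds those peaks.

Finally, run gel shifts with the best candidates beside a single-site probe, looking for the slower dimeric complex. State in your report that the conclusions cover gaps of 8 to 25 bp.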